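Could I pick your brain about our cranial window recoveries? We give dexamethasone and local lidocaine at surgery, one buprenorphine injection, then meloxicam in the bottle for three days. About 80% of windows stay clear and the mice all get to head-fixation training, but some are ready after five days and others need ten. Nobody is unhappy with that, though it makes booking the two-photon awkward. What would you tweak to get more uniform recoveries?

I'd take the meloxicam out of the bottle. Standard buprenorphine wears off within about 4 to 8 hours, and mice drink little and unevenly that first night, so the sorest animals probably get the least drug. Even good drinkers may have daytime gaps, since they drink mostly at night and meloxicam's half-life in mice is only about two hours. Your results sound respectable, but I'd ask your vet about these changes, in order:

1. Inject carprofen at 5 mg/kg subcutaneously every 12 hours for three days. Meloxicam at 5 mg/kg subcutaneously suits short-term use, but may cover only about six hours, and frequent repeats risk gut injury.
2. Cover the first nights with extended-release buprenorphine, such as Ethiqa XR at 3.25 mg/kg. Otherwise, repeat standard buprenorphine at 0.1 mg/kg that evening and the next morning.
3. Give 0.5 to 1 mL of warm saline, hold body temperature at 37°C during surgery, and provide wet mash, introduced beforehand so it's familiar.
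4. Review the dexamethasone, since overlap with an NSAID can injure the gut. With good opioid cover, the NSAID can start the next morning.

For the next dozen mice, log surgeon, anesthesia time, daily weight and nest score. Slow mice that lose the most weight early suggest pain, dehydration or NSAID gut injury (especially females on meloxicam near 20 mg/kg/day), while delays that track long surgeries point to technique.

Define readiness consistently, for example as normal nesting and weight within 5% of baseline, allowing for the headplate. If the spread persists, start everyone's training on day ten and book the two-photon from there.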